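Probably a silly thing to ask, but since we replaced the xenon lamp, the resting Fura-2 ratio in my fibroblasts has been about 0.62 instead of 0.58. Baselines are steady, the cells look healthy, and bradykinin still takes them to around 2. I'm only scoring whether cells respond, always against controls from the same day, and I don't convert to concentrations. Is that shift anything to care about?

No, that shift is nothing to worry about. A new lamp gives a slightly different balance of 340 and 380 nm light, which changes the ratio without any change in calcium. With steady baselines, bradykinin responses around 2 and same-day controls, your scoring is fine.

If you call responders using a fixed absolute ratio, use the rise above each cell's own baseline instead. Otherwise, just note the date of the lamp change and carry on.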